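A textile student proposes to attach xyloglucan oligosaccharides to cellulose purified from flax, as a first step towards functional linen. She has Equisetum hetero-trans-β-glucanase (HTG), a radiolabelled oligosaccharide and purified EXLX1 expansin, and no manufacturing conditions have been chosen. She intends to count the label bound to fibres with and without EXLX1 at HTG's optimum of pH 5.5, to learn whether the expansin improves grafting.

Question 1. Why could her design give the wrong impression, and what should replace it?

Answer. She has picked the pH at which this pair shows no significant enhancement. In vitro, EXLX1 boosts grafting by HTG most at 4.5 and to a moderate extent at 6–6.8. Stimulation occurs on both untreated and alkali-treated cellulose, so she should plan on it for flax cellulose too. She needs pH 4.5, 5.5, 6.0 and 6.8, with three expansin samples and three matched controls at every value.

Question 2. How should she carry out the measurement?

Answer. She first adjusts her succinate solutions until mock mixtures containing fibre reach the target pH values. She then chooses an HTG dose and reaction time for which product formation is linear at all four.

Each 20 mg portion of fibre receives 20 µL of phosphate-buffered saline, containing either 0.4 µg EXLX1 or none. Next comes 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate. Parallel blanks receive inactivated HTG. After the chosen time at 22°C, at most 24 hours, she stops the reactions with formic acid.

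With her face protected, she washes the fibres in alkali-resistant vessels of 6 M NaOH for 12 hours at 20°C, followed by an hour at 100°C. She rinses them overnight in running water, taking care to retain loose fibres, then dries and counts them and deducts the blanks.

Question 3. How should she use the counts to choose her conditions?

Answer. For each pH, she takes the expansin mean, E, and the control mean, C, and calculates E − C and E/C. Both are needed because a low C can produce a striking ratio from little extra product. A clear positive difference at any pH shows that EXLX1 helps, even if 5.5 shows none. For making linen, she should carry forward whichever combination of pH and treatment binds the most oligosaccharide.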